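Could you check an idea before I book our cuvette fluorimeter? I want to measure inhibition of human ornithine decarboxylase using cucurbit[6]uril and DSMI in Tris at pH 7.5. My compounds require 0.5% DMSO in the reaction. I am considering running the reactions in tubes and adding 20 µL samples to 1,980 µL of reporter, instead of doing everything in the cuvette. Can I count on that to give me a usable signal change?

Yes, with the amounts below. Done entirely in the cuvette, your assay would lose most of its window, because DMSO dims this host-dye complex. A solvent-matched reference cuvette would only correct the offset. The interference lies in the solution, so your 100-fold dilution to 0.005% DMSO works in a cuvette as it does in a well.

1. Hold 1 µL of stock with 99 µL of enzyme (178 ng/mL) at 37 °C for 15 minutes.
2. Add 100 µL of 200 µM ornithine and keep the tube at 37 °C.
3. At each chosen time, mix 20 µL into 1,980 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI.
4. Leave the mixture in the dark for more than 10 minutes, then measure it.

Keep those reporter concentrations, since changing them or the buffer may move the DMSO limit. Set your instrument's range using reporter with and without the expected putrescine. You will get separate time points instead of a continuous trace. Go ahead, and take every compound and vehicle control through the same procedure.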